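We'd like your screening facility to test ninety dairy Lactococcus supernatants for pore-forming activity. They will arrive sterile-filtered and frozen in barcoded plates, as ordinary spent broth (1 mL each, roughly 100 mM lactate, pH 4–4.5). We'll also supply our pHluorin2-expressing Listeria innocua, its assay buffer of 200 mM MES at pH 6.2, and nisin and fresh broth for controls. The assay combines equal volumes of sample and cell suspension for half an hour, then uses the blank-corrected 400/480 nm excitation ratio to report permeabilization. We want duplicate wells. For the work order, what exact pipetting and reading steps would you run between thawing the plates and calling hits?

The reporter measures cytoplasmic pH, so anything that acidifies the cells can resemble a pore. Broth fluorescence should be manageable by blank subtraction, and filtration removes producer cells. The larger concern is that the samples contain lactic acid while fresh broth does not.

Mixing gives 100 mM MES and about 50 mM lactate, probably at a pH somewhat below 6. Roughly one percent of the lactate is then undissociated and can cross intact membranes, releasing protons inside. Holding the cytoplasm even one pH unit higher would drive internal lactate toward 500 mM, so the gradient is likely to shrink without any pore. Adjusting samples to pH 6.2 reduces this effect but leaves the lactate. Widespread false hits against fresh broth are therefore a substantial risk, calling for pH adjustment and lactate-matched controls.

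Thaw the plates cold, mix and spin briefly. Transfer 400 µL of each sample, adjust to pH 6.2 with NaOH, and bring to 500 µL with water. Treat fresh broth containing 100 mM lactic acid identically. First test that matched broth with and without nisin, beside ordinary fresh broth. If lactate leaves little separation from nisin, dilute samples and controls equally in assay buffer until clear separation returns, accepting some loss of weak producers.

Dispense 100 µL of each prepared sample into two assay wells and one blank well in black plates, with replicated controls on every plate. Add 100 µL of cells to assay wells and buffer to blanks. Mix, incubate for thirty minutes in the dark at room temperature, and read emission near 510 nm with 400 and 480 nm excitation. Subtract each sample's blank at each wavelength before dividing.

Call a presumptive hit when both duplicates fall more than three standard deviations below the lactate-matched negative, and rank hits against nisin in that same matrix.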